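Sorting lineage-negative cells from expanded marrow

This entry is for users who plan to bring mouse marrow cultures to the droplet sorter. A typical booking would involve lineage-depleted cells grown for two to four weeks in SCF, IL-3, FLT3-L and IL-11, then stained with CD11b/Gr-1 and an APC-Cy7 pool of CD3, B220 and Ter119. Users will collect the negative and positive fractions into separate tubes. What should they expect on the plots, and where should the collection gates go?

Expect many mast cells, which can be the majority by about two weeks. They can bind antibodies nonspecifically and appear as a broad, dim population. A gate drawn on a fluorescence-minus-one (FMO) control sends those cells to the positive tube and shrinks the negative yield.

1. Add FcεR1α in a channel of its own, alongside CD11b/Gr-1. This lets you follow the mast cells directly.
2. Prepare the full stain and an FMO lacking the pool. The FMO remains your control for spillover spread, but it cannot display binding by reagents it does not contain.
3. Prepare an isotype tube from the same culture. Keep the rest of the panel, replace the pool with controls matched for isotype, fluorochrome and concentration, and treat it identically. This is the essential addition, because it gives nonspecific binding a chance to show.
4. Overlay the two controls before collecting anything. Wherever the isotype stains higher, draw the boundary above its dim population. This excludes the background from the positive gate, although the antibody stays bound.
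5. Run stained fresh marrow and confirm that its positives clear the boundary. A higher gate can miss dim true positives, and isotypes may be more or less sticky than the real antibodies.
6. Split the lineage-negative gate by FcεR1α and record both fractions. Otherwise, mast cells will be mixed with the other negative cells you collect.
7. If the binding itself must be reduced, try incubating with heparin, which can suppress it. The dose and the effect on true staining are not established, so titrate it, compare isotype tubes with and without it, and adopt it only if background falls while true staining survives. Failing that, titrate the antibodies or change fluorochrome. Whether Fc block helps is unsettled.

Sort on the FMO boundary if the two controls agree, and on the isotype boundary if that tube stains higher.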